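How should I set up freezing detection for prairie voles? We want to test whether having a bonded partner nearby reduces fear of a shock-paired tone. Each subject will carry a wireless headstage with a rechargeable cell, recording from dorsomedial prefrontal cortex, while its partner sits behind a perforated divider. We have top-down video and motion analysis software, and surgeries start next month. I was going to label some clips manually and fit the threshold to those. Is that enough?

Run a pilot to find out whether a vole wearing this headstage can be scored, and do it before committing your subjects. Take habituated, unconditioned animals and film full-length sessions with the hardware on and off. Include a lateral view, and measure locomotion, time motionless, and time with the device touching down on the floor or leaning on a wall.

Mice, including adult males, can support a headstage this way, nose down or head to one side. Resting then becomes indistinguishable from freezing, so manual labels simply pass the confusion to your software. You overcount by accepting those periods and lose real freezing by rejecting them. Support for this is limited to qualitative observation in mice, with no known safe load or proven benefit of habituation. Your pilot tells you whether it applies to voles.

Then work through the following.

1. Count the cell, connector, and cement in the total weight. Minimize mass and height, and center the load.

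2. Treat propping, or extra stillness exceeding normal differences between days, as a failed pilot. Repeat with less weight or with support. If you need bout timing, consider a counterweighted tether on a commutator.

3. Fit your threshold after posture looks normal. Check that trained voles are seldom immobile at baseline and more so during the tone. Tabulate ambiguous periods, and test the partner effect with them scored each way.

4. If they are still frequent, publish freezing only from another group without headstages, given the same procedure. Relate the recordings to tones and baseline, accepting the loss of bout-level alignment.

5. Optionally, look for the prefrontal 4 Hz rhythm associated with freezing in mice. Bandpass at 2–6 Hz with zero phase shift and take the Hilbert envelope. Select times above median + one median absolute deviation, calculating both before the first tone. Verify that voles show a distinct peak and that the 2–6 Hz share of 1–100 Hz power grows during conditioned tones. Describe this only as a brain state, since it is unvalidated for detecting freezing and cannot independently show prefrontal encoding of it.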